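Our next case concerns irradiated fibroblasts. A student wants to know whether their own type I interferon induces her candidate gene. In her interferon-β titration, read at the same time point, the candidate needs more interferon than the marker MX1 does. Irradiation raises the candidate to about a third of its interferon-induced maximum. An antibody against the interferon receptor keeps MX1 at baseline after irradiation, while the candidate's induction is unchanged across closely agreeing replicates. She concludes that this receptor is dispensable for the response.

Is she right? Think about when a marker can mislead us. The trouble comes when the gene we care about saturates at much lower ligand doses than the marker. Then a trickle of signal past the blocker can keep that gene fully on while the marker collapses.

Now look at her titration. Her candidate is the less sensitive of the two genes, and irradiation leaves it well short of its ceiling. Any interferon signal too weak to lift MX1 is also too weak to lift the candidate. Had interferon been driving it, the antibody would have moved it down its curve, and she would have seen the drop.

So MX1 is a sound control here, and we read the experiment in the ordinary way. She compares induction with the blocking antibody against induction with an isotype control, and reports the ratio with its confidence interval alongside the MX1 data. She needs no further antibody titration. Her results support induction independent of the type I interferon receptor, in these cells at this time.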